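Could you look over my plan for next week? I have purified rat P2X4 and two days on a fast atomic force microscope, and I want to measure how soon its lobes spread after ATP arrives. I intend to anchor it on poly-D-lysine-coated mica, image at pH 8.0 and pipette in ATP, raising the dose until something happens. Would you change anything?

Yes. Mounted that way, P2X4 can need minutes and high doses, so you could mistake good protein for a sluggish batch. The following setup shows the response within seconds, although the gain may come from pH and ATP delivery as well as the surface.

Treat uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Adsorb and image the channel in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave calcium out to see wide lobe separation. Add 200 µM caged ATP, record a baseline, and uncage with UV as you scan. Run a control with UV alone.

Many particles will move. One workable answer to the blur is to collect two frames per second and average ten similarly oriented particles at each time point. Look at individual particles and unsymmetrized averages too, since imposing symmetry or choosing only lobed particles can inflate the change.

Spend your two days on this preparation, and measure time from the UV exposure.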